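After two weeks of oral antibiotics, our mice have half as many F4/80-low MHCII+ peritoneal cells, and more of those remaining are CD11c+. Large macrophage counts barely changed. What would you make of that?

Most likely you have lost monocyte-derived small peritoneal macrophages while sparing the DCs that share that gate. The CD226+ small macrophages depend on microbial signals and are known to decline with oral antibiotics. Large macrophages are long-lived and self-renewing, so their stable count fits.

The higher CD11c+ percentage need not mean that anything has increased. If 30% of the original cells were CD11c+ and all survived, halving the population would make them 60%. Start by calculating CD11c+ and CD11c-negative cells per cavity from your existing files. A steady CD11c+ count supports selective loss, whereas a rise suggests recruitment or upregulation.

Some small macrophages express CD11c too, so next time add CD115, CD226 and CD26, keep the cells cold to preserve CD115, and exclude CD19+ B cells. I would expect fewer CD115+ CD226+ macrophages, with little change in CD115-negative CD26+ DCs. The CD115+ CD11c+ cells are a mixture, which intracellular RELMα splits in untreated mice into positive macrophages and negative probable DCs. Antibiotics could alter RELMα itself, so check that CD115+ CD11c-negative macrophages still stain, and treat the split as provisional. Counting Ly6C-high monocytes in blood and lavage will help distinguish reduced supply from impaired local maturation or survival.

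Before crediting the microbiota, check body weight and water intake, since mice often avoid water containing metronidazole, and confirm depletion by faecal 16S qPCR. Take care with the lavage too, because the enlarged caecum is easily punctured. Recovery of the population after recolonization with faeces from untreated mice would be your most persuasive follow-up.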